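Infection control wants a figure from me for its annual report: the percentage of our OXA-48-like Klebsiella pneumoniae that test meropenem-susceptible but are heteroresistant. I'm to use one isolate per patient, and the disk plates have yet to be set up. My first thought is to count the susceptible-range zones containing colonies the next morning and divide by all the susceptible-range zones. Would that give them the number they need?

My numerator could come out too small. In these organisms, colonies can be invisible within a susceptible-range zone at 20 hours and appear by 40. How often that happens isn't established, so I can't apply a correction factor. I have to keep the plates.

First, I'll set up Mueller–Hinton agar with 10 µg meropenem disks at 37 °C, with a susceptible strain in each run. I can add a disk of 10 µg meropenem plus 5 µg avibactam as another control, since the late growth depends on avibactam-sensitive beta-lactamase activity.

Next comes the denominator. That uses diameters at the standard time, because the breakpoints assume it. At 20 hours I'll take photographs. Pure cultures with obvious in-zone colonies count as screen-positive straight away, while clear zones are undetermined.

Then the clear plates and controls go back until 40 hours in total. I'll log new colonies as presumptive positives, noting when they showed, and redo any run in which the susceptible strain grows inside its zone.

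Now I could overcount. Late colonies may be a resistant minority, but they may also be ordinary cells regrowing once the isolate has depleted the drug, which clear controls don't rule out. Since the report will say "heteroresistant," I need to confirm the colonies' species and promptly compare their minimum inhibitory concentrations with each parent's. A clear increase supports the label. No change suggests depletion or unstable resistance, and those isolates stay listed as late growth until someone does population analysis profiling.

Finally, I'll note that a zone clear at 40 hours is screen-negative without excluding heteroresistance. I'll give infection control two percentages over the same denominator, one for isolates screen-positive by 40 hours and one for those supported by higher inhibitory concentrations, and list the unresolved isolates separately.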